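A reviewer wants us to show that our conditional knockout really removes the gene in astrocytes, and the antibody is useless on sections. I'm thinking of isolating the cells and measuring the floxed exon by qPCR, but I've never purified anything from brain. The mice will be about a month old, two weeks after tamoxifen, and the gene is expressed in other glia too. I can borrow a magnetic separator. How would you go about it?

I'd use ACSA-2 magnetic beads, depleting O4-positive oligodendrocyte lineage cells first. They can come through ACSA-2 selection in large numbers at this age, and their intact gene would make your knockout look incomplete.

- Use three or four knockouts and tamoxifen-treated, Cre-negative floxed littermates, processing each separately. Practise on a spare mouse first, checking purity and yield for your region.
- Perfuse with cold PBS, dissect your region and use Miltenyi's Adult Brain Dissociation Kit, including debris removal. Without a gentleMACS, use papain for about 30 minutes at 37°C and triturate gently.
- Apply Fc block, then anti-O4 beads for 15 minutes at 4°C, wash and pass over a column. Myelin removal beads alone may miss cells with little myelin. Label the flow-through and washes with ACSA-2 beads for 15 minutes at 4°C, then select on a fresh MS column. Expect roughly a few hundred thousand cells per forebrain.
- Extract both DNA and RNA. Measure the floxed exon in genomic DNA against an undeleted region to quantify recombination. For cDNA, put a primer inside that exon, since the remaining transcript may persist.
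- Check purity against unsorted cells using Aldh1l1, Mog, Pdgfra, Cx3cr1 and Snap25. Some other glia will remain, so even complete deletion will leave a little signal.

Keep the O4-bound and negative fractions to show that other cells retain the gene. If purity is poor, sort ACSA-2-positive, O4-negative cells by FACS. If the reviewer wants evidence in tissue, use BaseScope against the floxed exon with an astrocyte marker.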